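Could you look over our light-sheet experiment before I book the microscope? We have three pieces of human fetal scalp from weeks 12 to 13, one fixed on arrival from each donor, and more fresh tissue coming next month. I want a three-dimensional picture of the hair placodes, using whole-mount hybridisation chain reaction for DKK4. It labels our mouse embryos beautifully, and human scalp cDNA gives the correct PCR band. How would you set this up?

Expect DKK4 to be undetectable. Native human placodes express other WNT targets but hardly any DKK4, and PCR amplifies traces too scarce to image. Build your picture on EDAR, with DKK4 in another channel. To validate the probes, culture fresh skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle, then stain and clear everything identically. Culture alone induces weak signal, and stimulation much more. If stimulated skin stains and native EDAR-positive placodes don't, report DKK4 as below detection. If both are blank, troubleshoot probes and stimulation. Evidence is limited, so keep these controls.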